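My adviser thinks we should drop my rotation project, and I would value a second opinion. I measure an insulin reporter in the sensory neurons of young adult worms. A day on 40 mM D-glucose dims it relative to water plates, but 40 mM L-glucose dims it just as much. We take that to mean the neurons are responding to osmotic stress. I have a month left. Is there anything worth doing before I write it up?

Yes, run it again with sorbitol, because you have not yet shown an osmotic effect. L-glucose escapes metabolism but is just as chemically reactive as D-glucose, and it can produce the same response for nonosmotic reasons. Support for this covers few readouts, so test yours.

Make four sets of 10 mL plates together, adding 400 µL of water or of 1 M sorbitol, D-glucose or L-glucose. Dry them for a day, seed them, and expose L4 animals for 24 hours.

Provided the effects add, sorbitol minus water estimates the osmotic share, L-glucose minus sorbitol the nonosmotic share common to both forms, and D-glucose minus L-glucose the remainder. Give each a confidence interval, and also compare D-glucose directly with sorbitol.

If sorbitol dims the neurons just as much, your adviser's reading is probably right. If it resembles water and both glucoses fall clearly below it, you have evidence that glucose acts without being metabolized, although the mechanism remains unknown. Confirm all four conditions on killed bacteria, since live ones can consume sorbitol and D-glucose, and try an unrelated osmolyte if sorbitol is inconclusive.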